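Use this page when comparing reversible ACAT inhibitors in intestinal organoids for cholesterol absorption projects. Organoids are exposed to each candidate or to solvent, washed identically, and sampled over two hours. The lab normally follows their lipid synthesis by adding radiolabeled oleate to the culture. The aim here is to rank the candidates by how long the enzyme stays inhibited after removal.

1. Dissolve each sample in buffer containing 2.5% CHAPS and 1 M KCl. Intact organoids would esterify cholesterol amassed during treatment, inflating apparent recovery even beyond solvent controls.
2. Transfer 10 µL into 100 µL of phosphatidylcholine/taurocholate micelles with 1.8 mM cholesterol. This matters most, because the excess equalizes substrate.
3. Supply radiolabeled oleoyl-CoA for ten minutes at 37°C, and count the TLC-purified ester. Counts per milligram, divided by the corresponding solvent value, estimate recovery.
4. Include pre-wash samples for every candidate. Inhibition can outlast solubilization, but a compound lost on dilution would falsely rank as short-acting.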